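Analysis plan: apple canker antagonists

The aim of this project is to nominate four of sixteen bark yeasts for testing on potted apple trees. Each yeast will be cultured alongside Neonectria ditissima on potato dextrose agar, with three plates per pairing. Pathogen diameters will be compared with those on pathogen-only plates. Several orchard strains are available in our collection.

Because colony size cannot distinguish dead mycelium from suppressed mycelium, every plate will supply a standard pathogen plug, cut clear of the yeast, for subculture on fresh agar. Once pathogen-only plugs grow well, we will report 100 × treated regrowth/control regrowth alongside inhibition. Zero will suggest killing unless yeast emerges.

Two strains will be scored separately, as only one may die. A non-antagonistic yeast will define background inhibition, which even inactive neighbors produce. We will favor yeasts that sharply curtail regrowth of either strain and inhibit the other above background.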